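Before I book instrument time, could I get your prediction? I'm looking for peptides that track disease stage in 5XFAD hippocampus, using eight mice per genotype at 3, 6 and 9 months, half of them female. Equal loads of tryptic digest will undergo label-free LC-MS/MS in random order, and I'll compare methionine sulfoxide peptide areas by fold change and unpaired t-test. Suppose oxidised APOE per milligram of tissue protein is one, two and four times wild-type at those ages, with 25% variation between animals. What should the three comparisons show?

With equal digest loads, peptide area should follow oxidised APOE per milligram of protein. Taking the standard deviation as 25% of each mean, with eight mice per group, a twofold change has a standard error of about 0.20 in wild-type units, giving t near 5. A fourfold change has a standard error of about 0.36, giving t near 8.

Total APOE rises with amyloid pathology and could explain much or all of this increase without any change in the fraction oxidised. That would matter for a claim about oxidation susceptibility, but a peptide can track stage either way, so the prediction is unaffected. Methionine also oxidises during handling, but this scales with the parent peptide and should occur at similar rates across samples. It would flatten the ratios only if it dominated the signal while total APOE stayed nearly constant, which is unlikely in this model.

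The comparisons should therefore show a ratio near one with no significant difference at 3 months, about twofold at 6 months (p roughly 0.001 or below), and about fourfold at 9 months (p roughly 0.0001 or below). This would make oxidised APOE peptide abundance a reasonable candidate marker of disease stage.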